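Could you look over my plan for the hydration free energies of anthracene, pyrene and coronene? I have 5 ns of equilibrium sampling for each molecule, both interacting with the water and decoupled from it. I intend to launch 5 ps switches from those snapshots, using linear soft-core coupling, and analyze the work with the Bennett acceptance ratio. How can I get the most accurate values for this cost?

Your main loss will come from water that stays inside these large solutes and gets ejected late. Retain the soft cores, but mix the states through enveloping distribution sampling.

1. Call the decoupled state A and the interacting state B. Extract means μ and standard deviations σ of ΔU = U_B−U_A from both runs, using the same energies as the switches. Make sure singular overlaps do not dominate.
2. Define a traveling target, E = (1−λ)μ_A + λμ_B.
3. Choose s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), initially with α = −10, separately for each molecule.
4. Drive λ uniformly in each direction under U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].
5. Accumulate work including the change in E, run Bennett, and add μ_B to the insertion free energy.

Steps 2 and 3 provide the benefit. With negative s, any trajectory whose ΔU stays above the target feels stronger repulsion, so its cavity opens earlier. Expect accuracy to improve by perhaps a couple of kJ/mol with sensible soft cores. If forward and negated reverse work histograms barely overlap, use 10 ps or longer.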